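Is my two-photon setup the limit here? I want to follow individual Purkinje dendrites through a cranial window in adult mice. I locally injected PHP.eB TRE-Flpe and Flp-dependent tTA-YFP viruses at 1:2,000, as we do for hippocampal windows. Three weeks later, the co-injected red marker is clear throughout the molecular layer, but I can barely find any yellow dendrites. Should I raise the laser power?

The clear marker suggests that delivery and optical access are fine. Most cells probably never switched on, which laser power cannot fix. Leaky Flpe must trigger tTA feedback, and Purkinje cells require about 30–300 times more Flpe virus than hippocampal cells. Reinject fresh animals at Flpe:YFP genome ratios of 1:10, 1:30 and 1:100. Hold the undiluted YFP virus at roughly 60% of each mixture, since switching falls off nonlinearly as genomes per cell decrease. The 1:30 starting point is only lightly tested, so pick whichever gives separate dendrites under your window.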